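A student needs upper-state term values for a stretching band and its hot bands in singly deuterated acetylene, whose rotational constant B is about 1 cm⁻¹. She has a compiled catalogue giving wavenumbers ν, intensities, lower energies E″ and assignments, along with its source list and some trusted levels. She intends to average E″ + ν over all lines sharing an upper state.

Immediate averaging could mix levels tens of cm⁻¹ apart. Energy conservation gives E″ + ν = G + BJ′(J′ + 1), approximately, where G is the vibrational energy. If a wrong branch letter files the line under J′ + 1, its value falls 2B(J′ + 1) below that group's energy. Yet lower state, wavenumber and intensity are unchanged, so she should match to the source on those three, assign the allowed upper level reproducing E″ + ν, and repair branch and parity before averaging. This catalogue may be unaffected, which counting the disagreements will reveal.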